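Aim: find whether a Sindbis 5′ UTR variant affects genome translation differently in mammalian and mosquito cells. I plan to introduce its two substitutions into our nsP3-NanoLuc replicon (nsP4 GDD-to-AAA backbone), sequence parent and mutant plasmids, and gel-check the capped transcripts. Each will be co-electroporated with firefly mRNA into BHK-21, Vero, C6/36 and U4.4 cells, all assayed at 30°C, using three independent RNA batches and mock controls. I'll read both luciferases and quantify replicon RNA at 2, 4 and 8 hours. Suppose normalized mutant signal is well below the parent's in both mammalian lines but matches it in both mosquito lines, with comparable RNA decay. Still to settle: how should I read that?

Several things lie between a transcript and its luminescence, so I want to see whether any could mimic a host difference. The polymerase mutation removes replication, leaving nsP3-NanoLuc to report translation of incoming genomes. The tag could alter nsP3 stability differently in each host, but parent and mutant encode the same protein, so that should cancel within each line. The same holds for competition from firefly mRNA unless the UTR changes how well the genome competes, which is itself a translation effect.

Substitutions near the transcription start could change capping efficiency, which a gel would miss. Yet the same RNA batches perform normally in two mosquito lines that also rely on the cap, so a simple preparation defect fits poorly. Electroporation can leave RNA outside the productive cytoplasmic pool, making total RNA an imperfect measure, but two substitutions are unlikely to change delivery. Comparable decay and the early reading further weigh against a stability explanation.

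The RNA is also an immune stimulus. Transcription by-products can activate PKR, and a cap lacking ribose methylation can be bound by mammalian IFIT1, which alphavirus 5′ structure helps resist. Both constructs should carry similar by-products, and the weak interferon production of BHK-21 and Vero makes a secreted response unlikely, without excluding basal or directly induced restriction. Even then, selective inhibition of the mutant would be a mechanism for the translation difference, particularly as Sindbis naturally carries that kind of cap. Temperature could alter UTR folding, but using 30°C throughout separates it from host identity.

I would go ahead as planned and, with reasonable confidence, read the result as reduced translation of the variant genome in these mammalian lines, with no detectable penalty in these mosquito lines, at 30°C. The risk of an artefact seems low, while the responsible host factor remains an open question.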